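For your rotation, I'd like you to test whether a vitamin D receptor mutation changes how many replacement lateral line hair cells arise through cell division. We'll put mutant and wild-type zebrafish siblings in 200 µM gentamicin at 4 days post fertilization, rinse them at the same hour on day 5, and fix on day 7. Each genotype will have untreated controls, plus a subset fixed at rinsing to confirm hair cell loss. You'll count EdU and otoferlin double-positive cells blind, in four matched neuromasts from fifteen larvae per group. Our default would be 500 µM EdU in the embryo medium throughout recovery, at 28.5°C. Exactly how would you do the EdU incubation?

EdU will only mark a replacement hair cell if its precursor was in S phase while the label was present, so I'd work back from when those divisions begin. Gentamicin at 200 µM starts killing lateral line hair cells within the first few hours, and supporting cell proliferation rises substantially within roughly a day of damage. With a 24-hour exposure, regeneration should therefore be under way before we rinse.

A precursor that finishes S phase during that first day could divide into two hair cells without ever incorporating EdU supplied during recovery. We would undercount mitotic replacements, and not necessarily equally in both genotypes. If the mutation merely delayed proliferation, more of its divisions would fall inside our labeling window, and it could appear to increase regeneration. Blind counting and confirming hair cell loss wouldn't reveal that.

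Starting earlier also labels more of the divisions from normal neuromast growth, but the untreated controls show that background for each genotype. Three days of EdU could slow proliferation or harm the larvae. I expect 500 µM to be tolerated, although that is a judgment for this duration, and equal exposure makes it a smaller threat to the comparison than missing the first wave. Short pulses would reduce exposure but leave gaps in a count that needs to be cumulative.

I would therefore add 500 µM EdU together with the gentamicin on day 4 and keep it present until fixation on day 7, at 28.5°C. On day 5, I'd rinse out the gentamicin and return the larvae straight to fresh EdU medium, renewing it with the day 6 medium change. Controls without gentamicin would get the same EdU, solvent and rinses on the same schedule. Waiting until recovery to start labeling carries a real risk of mistaking a change in timing for a change in the number of cells produced by division.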